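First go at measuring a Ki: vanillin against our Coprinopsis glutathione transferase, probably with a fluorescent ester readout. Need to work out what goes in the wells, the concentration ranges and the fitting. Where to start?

Start by finding the ester's Km and a rough vanillin IC50, since those set your ranges. I'd use 200 µL in black plates with 100 mM phosphate at pH 6.5, 1 mM fresh, neutralised glutathione and a constant 2% DMSO. Add 4-methylumbelliferyl acetate last and read near 355/460 nm for ten minutes. Try 10 nM to 1 µM enzyme, choosing an amount that gives linear rates well above the blank with under 10% conversion.

If yours is fungal class A or unclassified, also try without glutathione. Class A enzymes can cleave this ester slowly without it, and it suppresses some isoforms. Use 2 µM enzyme and 200 µM ester in 30 mM Tris, pH 8, for an hour. If that beats its own blank and a mock purification, measure Km and Ki without glutathione.

Vary the ester from about 10 to 1,000 µM, solubility permitting. Then hold it near Km and try threefold vanillin dilutions down from 2 mM. For the Ki, cross five ester concentrations from 0.25 to 4 times Km with vanillin at 0, 0.25, 0.5, 1, 2 and 4 times IC50, in duplicate. Subtract matching enzyme-free blanks, because glutathione cleaves the ester itself.

The main trap is that vanillin absorbs the excitation light and mimics inhibition, especially above pH 7, so lower the pH if rates allow. Convert slopes using methylumbelliferone standards at each vanillin concentration. If it removes more than about half the signal, try fluorescein diacetate at 485/520 nm, provided your enzyme accepts it, which may require glutathione.

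Fit all the rates together by nonlinear regression to v = Vmax[S]/(Km(1 + [I]/Ki) + [S]), and compare with a mixed inhibition model. Repeat on three days and report Ki with the conditions, as apparent if glutathione was present.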